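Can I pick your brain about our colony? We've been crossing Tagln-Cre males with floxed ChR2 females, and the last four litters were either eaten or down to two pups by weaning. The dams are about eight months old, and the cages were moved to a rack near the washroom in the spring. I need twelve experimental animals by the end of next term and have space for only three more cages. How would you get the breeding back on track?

I'd replace the dams and move the cages this week. Eight months is around retirement age, which explains small litters, and washroom noise and vibration probably account for the eaten pups.

Use your three spaces for trios on a quiet rack, each with two floxed females aged 8 to 12 weeks and a proven Cre male, if your facility allows two litters per cage. Buy or borrow females if necessary. Give them breeder chow, nesting material and a shelter, and avoid cage changes from two days before birth until five days after. Retiring the old dams frees cages for weanlings.

With hemizygous males and homozygous females, half the pups will be usable, so aim for 36, or about six litters. Double that if the females are heterozygous or you need one sex. Pairing to eight-week-old animals takes about twelve weeks, so leave the males in to get second litters quickly, and keep Cre-negative littermates as controls.

Look through the cage for milk spots on the first day, and foster unfed pups to a dam with a similarly aged litter. Swap the male if nobody is pregnant after three weeks. If young dams lose their second litters too, involve the vet and genotype dead pups and survivors to see whether you're selectively losing the ChR2-expressing ones.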